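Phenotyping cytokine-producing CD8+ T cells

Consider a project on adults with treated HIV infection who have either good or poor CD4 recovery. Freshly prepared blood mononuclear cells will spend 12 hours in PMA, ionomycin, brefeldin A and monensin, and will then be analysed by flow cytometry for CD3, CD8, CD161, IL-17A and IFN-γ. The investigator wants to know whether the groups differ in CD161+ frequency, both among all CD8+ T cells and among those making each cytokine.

These culture conditions lower the proportion of CD8+ T cells that stain for surface CD161. A conventional stain before fixation therefore gives a smaller figure than it would on resting cells. Applying the antibody after permeabilization reveals more positives, cytokine producers among them, although the evidence is scant. Internalization could explain the gain, but so could nonspecific binding or exposure of stored or newly trapped protein. The two orders must be compared before the patient groups are.

Prepare stimulated and unstimulated cells from the same donor and divide each in two. Include a viability stain, and surface-stain all four portions for CD3 and CD8. Give one portion of each pair anti-CD161, clone DX12, at this stage. Fix and permeabilize with a Foxp3/transcription factor buffer set, then block Fc receptors. Add anti-CD161 to the two portions that have not had it, and cytokine antibodies to all four. For the cytokines, 30 minutes at 4°C in the dark is suitable. Wash twice in permeabilization buffer and acquire.

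Place gates using fluorescence-minus-one controls. Because these say nothing about antibody specificity, also confirm that a normally CD161-negative population remains negative. Read IL-17A from its own stain, as circulating CD161+ frequency predicts it poorly.

For each order, subtract the stimulated CD161+ frequency from the unstimulated one. This gap matters more than which tube has the most positives. Even a closed gap does not show that the added positives are the cells that lost signal, so tracing producers to their original phenotype requires sorting on CD161 before culture.

Keep the surface stain if its frequency is maintained. Where it falls, choose the post-permeabilization stain if that restores signal and narrows the gap with clean negatives, and report combined surface and intracellular CD161. If the negatives rise or the gap fails to narrow, compare the groups on CD161 measured before stimulation.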